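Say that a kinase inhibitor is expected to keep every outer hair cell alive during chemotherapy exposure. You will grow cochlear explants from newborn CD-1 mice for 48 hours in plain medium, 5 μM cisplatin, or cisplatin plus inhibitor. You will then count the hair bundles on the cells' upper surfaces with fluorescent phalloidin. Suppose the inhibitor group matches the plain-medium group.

**Does the match establish complete protection?**

No. In these explants, cisplatin leaves somewhat under a tenth of outer hair cells with a bundle but no detectable body, so bundle counts overstate intact cells.

**Can you subtract a tenth?**

No. The share with your inhibitor, or without any drug, is unsettled.

**What should you count?**

Fix and permeabilize the tissue, then stain bundles with phalloidin and bodies with anti-myosin VIIa. Focus beneath each bundle over a fixed length at matched cochlear positions. In all three groups, count only cells that have both parts.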